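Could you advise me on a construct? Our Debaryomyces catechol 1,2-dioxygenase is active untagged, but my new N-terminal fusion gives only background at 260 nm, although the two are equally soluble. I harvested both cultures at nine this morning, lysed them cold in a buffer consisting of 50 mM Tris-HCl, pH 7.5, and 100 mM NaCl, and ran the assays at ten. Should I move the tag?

A flat trace can reflect how an extract was handled, since cOmplete EDTA-free protease inhibitor, freezing or storage can each hide a working yeast catechol dioxygenase. Your buffer held only Tris and salt, however, and your extracts were under an hour old. You have no reason to repeat the lysis, and the tag is the sensible suspect.

Go ahead and move it to the C-terminus, or cleave it off if the construct allows. Prepare the new version as you did today, and compare its rate with the untagged enzyme after subtracting the empty-vector background.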